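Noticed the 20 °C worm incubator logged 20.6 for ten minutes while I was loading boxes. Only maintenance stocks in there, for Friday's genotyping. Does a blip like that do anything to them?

No, your worms are fine. A reading of 20.6 °C is well within their normal growth range of 15 to 25 °C, and a small rise is just what you'd expect with the door open. The sensor also responds much faster than agar inside a box, so the plates probably barely warmed. They see a bigger change whenever you pick them on the bench.

It won't affect their genotypes or Friday's PCR, so carry on as planned.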